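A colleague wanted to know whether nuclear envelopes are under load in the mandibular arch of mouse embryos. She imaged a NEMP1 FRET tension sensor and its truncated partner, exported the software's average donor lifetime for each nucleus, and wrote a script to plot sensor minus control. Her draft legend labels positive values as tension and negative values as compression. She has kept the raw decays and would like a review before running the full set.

This plot could label a loaded envelope as compressed. Losing an anchor normally increases FRET and shortens donor lifetime, yet truncated NEMP1 and nesprin-2G constructs can read longer than their working sensors in mouse embryos. The evidence is narrow and the cause unproven, so she must determine the order in her own material.

She should first replace the exported averages, which autofluorescence drags down. This means fitting two exponentials to the whole field, holding the fast lifetime and instrument response fixed for each nucleus, and keeping only the slower lifetime.

Next, she should plot sensor, truncated and donor-only means side by side, expecting donor-only to be longest. The truncated protein should sit at the envelope and read alike across the arch. Rho-kinase inhibition should shorten the sensor's lifetime relative to vehicle, and stretch should be tested for effects on both mean and variance.

Subtraction is defensible if the control passes those checks, lies below the sensor, and is approached on relaxation. Otherwise she should compare the force-responsive sensor with itself across regions, embryo by embryo. The compression label should go either way.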